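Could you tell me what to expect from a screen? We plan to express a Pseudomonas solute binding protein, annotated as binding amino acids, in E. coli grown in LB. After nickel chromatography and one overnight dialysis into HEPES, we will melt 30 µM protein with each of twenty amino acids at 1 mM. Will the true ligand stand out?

It may not. You are adding something that the sample's source also makes. Whenever that happens, the control may be treated already, and the addition looks weaker than it is. Cell pharmacologists face a possible example: serum contains a lipid kinase's product, which may hide the effect of inhibiting that kinase.

Your protein folds among E. coli's amino acids and can probably keep its favourite through purification. The reference wells would then melt high, and you could reject a correct annotation.

Equilibrium theory says that excess ligand should still stabilise occupied protein, but don't rely on it. A conventionally purified binding protein can show no shift with its true ligand at millimolar concentration, yet shift by about 10 °C after exhaustive dialysis. Use about four successive buffer changes with strong agitation, since one leaves released ligand free to rebind. If you have screened by then and seen nothing, repeat those twenty amino acids before buying others.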